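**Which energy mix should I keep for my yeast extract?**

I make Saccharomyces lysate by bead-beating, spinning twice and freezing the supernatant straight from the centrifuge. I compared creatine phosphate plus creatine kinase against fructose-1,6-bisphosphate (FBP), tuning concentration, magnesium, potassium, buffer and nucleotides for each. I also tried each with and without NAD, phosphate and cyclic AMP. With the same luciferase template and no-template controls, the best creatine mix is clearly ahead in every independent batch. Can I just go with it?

Most people would pick the mix with the higher yield, and here that is the right choice.

The time to distrust such a result is when the lysate has been gel-filtered or dialysed. FBP supplies ATP through the extract's own glycolysis, and those treatments probably take away small molecules the pathway needs. Creatine phosphate with added kinase has no such dependence. In that case you would remake the lysate without desalting and compare again, since replacing NAD and phosphate does not seem to be enough.

Your supernatant goes straight from the centrifuge to the freezer, so no step has removed those molecules. FBP has already had its fair chance. You also tuned both systems, kept one reporter and tried leaving out NAD, which can reduce yield in crude extract.

FBP can come out about twofold ahead in unfiltered Pichia lysate, but the evidence is narrow and does not establish an advantage in Saccharomyces. Trust your own measurements. Write the best creatine recipe into your protocol, keep running no-template controls, and start making your proteins.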